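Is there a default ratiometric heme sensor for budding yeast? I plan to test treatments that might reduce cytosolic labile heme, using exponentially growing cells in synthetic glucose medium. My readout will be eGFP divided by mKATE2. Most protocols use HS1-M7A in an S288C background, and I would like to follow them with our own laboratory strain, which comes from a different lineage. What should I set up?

Start by establishing your HAP1 genotype, and match it across strains you compare. Those protocols get 20-60% M7A occupancy because S288C has defective HAP1. With functional Hap1, M7A often starts below 10% in cells that are not heme deficient, leaving little room for a reduction. It can also reach 40%, and not every background has been characterized, so measure both M7A and HS1 yourself.

Give each sensor two references. Empty means 14-16 hours of growth in 500 μM succinylacetone. Full means 30 minutes at 30 °C in 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, followed by washing. Don't assume untreated HS1 is full. Calculate (R − R_empty)/(R_full − R_empty) from your ratios, and repeat another day.

Two empty-looking sensors call for a check of the calibration and total heme. An M7A baseline farther from both limits than replicate noise means you can keep M7A. With M7A at the bottom and HS1 well loaded, HS1 is the one to try. That baseline only suggests it will work, so use it once lower succinylacetone doses show that it detects partial depletion.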